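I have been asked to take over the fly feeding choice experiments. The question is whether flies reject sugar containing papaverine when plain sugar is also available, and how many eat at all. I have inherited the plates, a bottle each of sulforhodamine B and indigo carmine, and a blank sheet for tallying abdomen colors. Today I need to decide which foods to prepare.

My counts will come from dye that is still visible in the gut at scoring. Papaverine makes indigo carmine harder to see over time, so if I mixed them, papaverine feeders could look empty and mixed feeders could look red. I would report too much avoidance and too little feeding. Swapping dyes would only halve that error.

I will therefore put sulforhodamine B in the papaverine food and indigo carmine in the plain sugar on every test plate. I will measure dye preference separately, offering plain sugar in both colors.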